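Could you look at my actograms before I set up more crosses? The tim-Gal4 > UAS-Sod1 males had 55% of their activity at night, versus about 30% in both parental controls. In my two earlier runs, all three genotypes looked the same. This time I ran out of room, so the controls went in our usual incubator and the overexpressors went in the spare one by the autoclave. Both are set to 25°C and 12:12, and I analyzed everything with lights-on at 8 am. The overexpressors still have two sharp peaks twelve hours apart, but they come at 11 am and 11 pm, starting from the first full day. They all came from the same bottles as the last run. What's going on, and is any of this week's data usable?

The spare incubator's lights are almost certainly running three hours late, from 11 am to 11 pm. That would put the evening peak in your scored night and explain the 55%.

1. Check its clock and program, then confirm the actual switching times from the monitor's light sensor column or a light logger.
2. Reanalyze with the true lights-on, dropping the first two or three days for re-entrainment. I expect night activity to fall toward 30%.
3. If the lights really were on time, log the temperature, since the autoclave could impose a daily heat cycle.

The controls are usable, and the realigned overexpressor data are a rough check, but don't pool them, because genotype and incubator are confounded. Your two negative runs stand, so I'd skip new crosses. If you repeat, mix genotypes within each monitor.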